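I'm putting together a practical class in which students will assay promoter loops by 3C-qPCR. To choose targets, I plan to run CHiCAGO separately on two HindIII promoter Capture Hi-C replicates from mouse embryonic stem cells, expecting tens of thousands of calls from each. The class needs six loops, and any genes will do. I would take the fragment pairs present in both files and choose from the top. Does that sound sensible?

Yes, use the straightforward intersection. It causes trouble when someone wants a full catalogue or a fair estimate of reproducibility, because good replicates often call peaks on nearby fragments and those calls get discarded. The benefit of allowing nearby matches differs between labs, so for such a project you would check it against your own shuffled calls.

You need only six loops, at any genes, so a missed loop costs you nothing. CHiCAGO's exact agreement is roughly a fifth, which should leave you thousands of candidates. A wider match would only lengthen a list that is already ample.

Process both libraries against the same genome build and restriction map, then join the files on bait ID and other-end fragment ID. Rank the shared pairs by the lower of their two scores, and look at the leading profiles to confirm a clear signal in each replicate. Favour pairs with unique sequence near the restriction sites so that primers are easy to design. Then order primers for the best six and a couple of spares.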